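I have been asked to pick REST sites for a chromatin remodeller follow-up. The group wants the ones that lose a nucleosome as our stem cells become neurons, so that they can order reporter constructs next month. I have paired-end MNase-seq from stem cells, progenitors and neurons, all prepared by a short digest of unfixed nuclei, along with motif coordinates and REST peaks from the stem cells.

What stands out is that REST binding itself probably falls along this series. In gentle native digests, occupied sites can give fragments of around 122–137 bp, some of which would pass a 130–200 bp filter. My list of evicted nucleosomes could really be a list of departing REST complexes.

I will build the flanking profiles from 162–188 bp fragments, which retain linker, and sacrifice 138–161 bp despite its canonical 147 bp cores. The 122–137 bp class gets its own track. Laboratories disagree about the central particle, so I must test these cutoffs on a stem cell plot of length against distance from the motif.

Once I know the digests are comparable, I will cluster sites by stem cell central signal and follow both tracks through all three stages. Surviving arrays will not prove that REST stayed. Before anyone orders constructs, I want REST ChIP at each stage and H3 ChIP after light and heavier digestion. Any CTCF control sites need equivalent checks, since their central fragments may include fragile nucleosomes.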